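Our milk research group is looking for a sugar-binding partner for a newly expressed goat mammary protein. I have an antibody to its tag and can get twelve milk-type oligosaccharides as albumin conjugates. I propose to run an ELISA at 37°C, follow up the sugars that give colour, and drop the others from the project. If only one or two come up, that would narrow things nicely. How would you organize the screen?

I would hold off dropping anything after that first plate, because it tests just one presentation of each sugar. With norovirus-like particles, a glycan that binds on albumin can give a blank on polyacrylamide. That does not make albumin the safe choice for a goat protein, so treat the two as separate tests.

Add the polyacrylamide versions wherever they are sold. You will double the reagents to recover an occasional ligand. Coat 1 μg per well and apply your protein at 10 μg/ml. Keep any sugar that binds on either carrier, provided unrelated sugars on that carrier give no colour.

Take the negatives through the assay again with 4°C incubations. In a few experiments, norovirus particles bind weakly in the cold to glycans they miss at 37°C. Then cross-check the pattern using cells transfected with a relevant glycosyltransferase against empty-vector cells, which supports a preference without pinpointing the ligand.

Follow up every hit, noting its conjugate and temperature, and shelve the rest as "no binding detected" with the carriers and both temperatures listed.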